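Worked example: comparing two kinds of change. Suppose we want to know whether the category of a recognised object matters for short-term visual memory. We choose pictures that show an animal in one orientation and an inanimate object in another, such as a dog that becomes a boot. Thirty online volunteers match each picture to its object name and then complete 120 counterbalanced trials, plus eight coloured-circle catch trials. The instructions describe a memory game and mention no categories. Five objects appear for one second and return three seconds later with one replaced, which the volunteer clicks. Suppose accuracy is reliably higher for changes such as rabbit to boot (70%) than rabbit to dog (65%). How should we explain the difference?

The natural explanation is that memory retains something about an object's category, so a change from animal to inanimate object is easier to notice than a change from one animal to another. Ordinarily we would suspect that a boot simply looks less like a rabbit than a dog does. Here, however, the dog and the boot are the same picture turned round, so texture, contrast and contours are matched, and the trials are counterbalanced.

Could teaching the names beforehand have created the effect? For that to undo our reading, the naming task would have to supply the category distinction or favour one kind of change. But volunteers match every picture to its name, and both changes replace one named object with another. "Rabbit" gives way to a different word whether the replacement is "dog" or "boot". What makes the boot more different is its meaning, which volunteers knew already, and nothing in the instructions tells them to sort objects into animals and non-animals. Naming probably does help people see each ambiguous picture as intended, which is just what a question about recognised objects requires.

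The category explanation therefore holds. With the pictures themselves matched, changes that cross the boundary between animals and objects are detected about five percentage points more often, indicating that the kind of thing we recognise contributes to short-term visual memory.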